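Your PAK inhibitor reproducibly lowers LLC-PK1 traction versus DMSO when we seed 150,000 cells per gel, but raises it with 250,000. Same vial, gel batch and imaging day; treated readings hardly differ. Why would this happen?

If the treated readings hardly differ, it's the DMSO baseline that is moving. Most likely, your controls pull hard while spreading at 150,000, then relax as the sheet closes at 250,000. That drop can be steep even between about 80% and full coverage. The inhibitor could hold traction at an intermediate level, either by preventing that maturation or by slowing proliferation, so its apparent effect changes sign.

There are two other candidates. Dense LLC-PK1 monolayers pump fluid beneath themselves and form domes, so controls may be partly lifting off the gel. A quick z-stack will show this, and imaging earlier should avoid it. Alternatively, dense control sheets may detach incompletely for the reference image, underestimating traction. Check whether adding SDS moves the beads further.

I'd seed 150,000, 200,000 and 250,000, adjusting so that both groups span about 80% coverage to fully closed. Image the same fields before and 30 to 60 minutes after inhibitor or matched DMSO, and again at your usual endpoint. Count nuclei and plot absolute traction in the cell-covered area against coverage and actual density. If both groups fall on one density curve, cell number explains it. If traction rises within an hour in dense, attached sheets, that suggests a real signalling difference, which I'd confirm with an unrelated PAK inhibitor.

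Meanwhile, report the densities separately in pascals, since normalising to DMSO hides the shifting baseline, and never pool nearly closed fields with closed ones. If only the controls fall, say that treated cells lack the drop in traction at confluence. Their higher reading there doesn't by itself show increased contractility.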